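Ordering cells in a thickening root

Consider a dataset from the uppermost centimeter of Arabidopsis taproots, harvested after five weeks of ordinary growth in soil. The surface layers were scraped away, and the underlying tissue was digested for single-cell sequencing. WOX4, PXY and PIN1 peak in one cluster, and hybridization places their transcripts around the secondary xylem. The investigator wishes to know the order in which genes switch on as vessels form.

In debarked tree stems, this marker profile can belong to ray parenchyma, an endpoint that also stains near the cambium. Such samples need whole-transcriptome references from microdissected rays, vessels and fibers before direction is assigned. Normally grown Arabidopsis lacks rays, however, so the conventional reading applies.

Place the origin in the marker-rich cluster, compute pseudotime toward vessels, and sort genes by their onset. Because results vary among laboratories, verify that meristem expression falls and secondary-wall expression climbs along the path. Report the sequence as inferred.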